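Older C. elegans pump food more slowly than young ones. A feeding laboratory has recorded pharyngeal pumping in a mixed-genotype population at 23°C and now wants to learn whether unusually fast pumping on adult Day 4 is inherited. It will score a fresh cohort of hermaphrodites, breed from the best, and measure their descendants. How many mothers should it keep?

If N mothers are kept, a fraction f breed, and each breeder leaves b viable young, the expected yield is Nfb. A target of T offspring therefore requires N = T/(fb). Self-sperm depletion makes fb tiny by Day 4. Young males raise it, and earlier transient FUdR can raise it further, reducing N. Apply 25 µM between 48 and 72 hours after egg preparation, return the cohort to seeded, drug-free plates, and add Day 1 males after scoring at 144 hours. This gain is empirical and thinly documented, so estimate fb in mated animals with and without treatment.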